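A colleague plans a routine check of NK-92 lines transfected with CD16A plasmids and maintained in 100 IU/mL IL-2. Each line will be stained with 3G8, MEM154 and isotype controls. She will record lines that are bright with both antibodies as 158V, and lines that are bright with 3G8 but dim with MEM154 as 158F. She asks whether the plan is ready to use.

On NK-92 transfectants grown this way, MEM154 gives a weak signal even when the receptor is 158V. Expect at most five or six times the isotype control, with poor separation from 158F. Her rule would therefore put real V lines in the F column. The antibody does distinguish genotypes on fresh primary NK cells, and the likely explanation for the difference is that transfectants display much less receptor.

She should take the variant from the sequence of the construct or of each line's cDNA, reading position 158, which is 176 if the leader peptide is counted. Samples of known genotype should return the expected bases, and the no-template and no-reverse-transcriptase controls should be clean.

The 3G8 stain should stay, because sequencing says nothing about protein at the surface. It detects both variants and is much stronger than MEM154 on these cells. Although it binds V better than F, its brightness cannot identify the variant. The plan can go ahead once sequencing replaces MEM154 as the basis for the call.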